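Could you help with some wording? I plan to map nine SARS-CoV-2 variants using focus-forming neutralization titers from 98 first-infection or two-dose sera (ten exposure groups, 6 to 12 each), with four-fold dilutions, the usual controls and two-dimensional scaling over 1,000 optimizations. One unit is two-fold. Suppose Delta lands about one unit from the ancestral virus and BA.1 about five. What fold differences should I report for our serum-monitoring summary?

The scale is logarithmic, so one unit means two-fold and five units means 32-fold. Before using those numbers, I want to check whether anything in the assay could stretch one variant's distance.

I'll take the serum handling first. Heat inactivation removes complement, and diluent and plastic can affect antibody recovery slightly, but each serum gets the same treatment against every variant, so these effects largely cancel in ratios. The cells, overlay and staining antibody are more variant-sensitive, since BA.1 can form smaller foci and an anti-spike stain may recognize it poorly. However, each titer is calculated against that variant's own virus-only wells, so a uniform loss of countable foci also cancels. To shift the result by a whole unit, detection would have to change the apparent neutralization midpoint two-fold, and nothing described suggests that.

Then I wonder whether coarse dilutions and groups of 6 to 12 could produce a chance arrangement. A single titer might be off by roughly one unit, but each variant is positioned using up to 98 sera across ten exposure groups. I would expect positional uncertainty of roughly a few tenths of a unit, somewhat more for BA.1 if many titers fall below detection. That blurs Delta's small offset but cannot plausibly create the gap between one and five units. The 1,000 optimizations guard against a poor local solution, while bootstrapping the sera would supply intervals.

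I would report about two-fold for Delta and about 32-fold for BA.1, with wording such as: "On the antigenic map, Delta lay about one unit from the ancestral virus, corresponding to an approximately two-fold difference in neutralization, whereas BA.1 lay about five units away, corresponding to an approximately 32-fold difference. These estimates summarize first-infection and two-dose sera, and fold drops in individual exposure groups may differ."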